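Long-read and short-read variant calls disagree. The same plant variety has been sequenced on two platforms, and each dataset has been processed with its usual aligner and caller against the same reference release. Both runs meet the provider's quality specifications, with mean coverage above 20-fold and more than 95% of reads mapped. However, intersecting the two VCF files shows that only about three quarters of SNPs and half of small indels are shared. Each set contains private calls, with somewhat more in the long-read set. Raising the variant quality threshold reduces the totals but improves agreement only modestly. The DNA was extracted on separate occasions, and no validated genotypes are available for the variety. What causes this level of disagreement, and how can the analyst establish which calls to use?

Most of the disagreement probably comes from the platforms seeing different parts of the genome, with differences in variant representation adding to the indel gap. Long reads reach repeats that short reads cannot place, and both can mismap confidently where the variety differs structurally from the reference, so quality thresholds help little. Homopolymer errors contribute further private indels, especially with nanopore reads. The extractions could also have come from genetically different plants.

Start by splitting multiallelic records and left-aligning both files with bcftools norm, then compare them using RTG vcfeval, which recognizes equivalent variants written differently. Next, restrict the comparison to regions where both datasets have at least 10 reads with mapping quality of 20 or more, and no more than twice their median depth. Assess homopolymers and tandem repeats separately. SNP agreement of roughly 95% or better in the remaining unique sequence, with indels somewhat lower, indicates ordinary platform differences.

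If agreement stays poor, check sample identity at well-covered SNPs using the alignments, since absence from a VCF does not establish a reference genotype. Opposite homozygotes in long blocks suggest variation within the variety, while a genome-wide excess suggests a mix-up. Either calls for sequencing one extraction on both platforms. If the samples match, confirm that the long-read caller's model suits the chemistry and that both callers used the correct ploidy.

To judge the private calls, inspect about 30 from each set in IGV with both alignments loaded. Look for dense SNP clusters on clipped reads: long reads from sequence missing in the reference can land on related repeats at mapping quality 60, even inside the regions you kept. With HiFi data, an assembly checked against short-read k-mers makes a useful working benchmark, although it favors the long reads. If you aligned with Winnowmap2, test minimap2 on that benchmark too, as it may give more accurate calls in plants that diverge from their reference. Sanger sequencing of a few dozen shared and private sites with locus-specific primers provides an independent fallback.

For marker design, use shared calls. For discovery, add well-supported long-read calls in repeats and near structural variants, holding back dense clusters until the assembly or Sanger sequencing confirms them, and favor short reads for homopolymer indels in unique sequence. Record which platform supports each call, because keeping only the intersection discards much real variation.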